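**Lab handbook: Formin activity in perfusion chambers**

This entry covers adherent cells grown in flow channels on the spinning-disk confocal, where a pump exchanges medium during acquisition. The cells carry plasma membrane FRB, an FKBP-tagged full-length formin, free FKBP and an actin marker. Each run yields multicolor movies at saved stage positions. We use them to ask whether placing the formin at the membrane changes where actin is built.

1. Perfuse one channel with rapamycin alone. If free FKBP moves but the formin stays behind, actin may be holding it, and the following release is needed.
2. In a fresh channel, record a baseline and then perfuse **500 nM latrunculin A with 1 µM rapamycin**. The first drug liberates the formin, and the second traps it at the membrane.
3. Revisit every position at least once a minute for about 15–20 minutes, because the actin nodes that signal readiness are brief.
4. When nodes and membrane formin are both visible, flush three times within about three minutes with warm medium containing 1 µM rapamycin. This clears latrunculin while maintaining capture.
5. Keep acquiring throughout and for tens of minutes afterward, since regrowth takes only two to three minutes to begin.
6. Compare edge and cytoplasmic actin with a channel pulsed and flushed without rapamycin, because recovery itself rearranges actin.

These settings derive from limited work on DAAM1, so verify them in a spare channel. The result describes recovering cells and does not establish direct polymerization.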